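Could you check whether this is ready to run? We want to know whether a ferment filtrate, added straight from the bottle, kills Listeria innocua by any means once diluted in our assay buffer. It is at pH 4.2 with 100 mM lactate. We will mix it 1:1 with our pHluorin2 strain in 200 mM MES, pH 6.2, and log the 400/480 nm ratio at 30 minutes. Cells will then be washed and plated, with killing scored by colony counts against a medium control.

Most people would ask about filtrate continuing to act on the agar, but your wash deals with carryover. What catches my eye is crude liquid meeting a fluorescent reporter, because a sample's other ingredients can spoil detection. Acidic, lactate-rich supernatant can flatten both pHluorin2 peaks despite the MES, making the ratio wrong in either direction. Anyone scoring membrane damage from that ratio must neutralize first and confirm a trough at 440 nm.

That may well happen in your wells, but it can only mislead a conclusion drawn from fluorescence. Yours rests on colonies, and a survivor forms one whatever its spectrum looked like. Any killing by the acid itself also belongs in your answer, since you are asking about the whole product. Go ahead with the filtrate as bottled, and report the reduction in counts under these conditions.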